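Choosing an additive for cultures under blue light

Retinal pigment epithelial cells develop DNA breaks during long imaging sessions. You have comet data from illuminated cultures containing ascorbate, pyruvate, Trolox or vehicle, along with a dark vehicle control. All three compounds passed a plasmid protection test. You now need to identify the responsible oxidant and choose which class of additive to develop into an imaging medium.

The usual approach ranks the illuminated cultures and discards whatever fails to shorten the tails. This can eliminate the right chemistry, because an additive that protects plasmid may itself break cellular DNA. In lymphocytes, carboxy-PTIO can produce comet damage near 60% with or without plasma, although it seems innocuous or protective in some other cells and assays. Laboratories also disagree about millimolar ascorbate, so test your own line before ranking.

1. Keep cells in the dark with each additive, its solvent, buffer or a positive control, matching concentration, duration, temperature and embedding.
2. Where damage exceeds buffer beyond replicate variation, lower the dose and reconfirm plasmid protection, or substitute another compound.
3. Plot raw damage at zero and several nonsaturating light doses from at least three independent experiments.
4. Rank only additives with low, similar baselines, using 1 − (light-induced increase with additive)/(light-induced increase with vehicle). Otherwise a toxic additive's flat curve could win.
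5. Verify the oxidant independently before formulating.

Where an additive's dark control is high or absent, its target's role remains undetermined.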